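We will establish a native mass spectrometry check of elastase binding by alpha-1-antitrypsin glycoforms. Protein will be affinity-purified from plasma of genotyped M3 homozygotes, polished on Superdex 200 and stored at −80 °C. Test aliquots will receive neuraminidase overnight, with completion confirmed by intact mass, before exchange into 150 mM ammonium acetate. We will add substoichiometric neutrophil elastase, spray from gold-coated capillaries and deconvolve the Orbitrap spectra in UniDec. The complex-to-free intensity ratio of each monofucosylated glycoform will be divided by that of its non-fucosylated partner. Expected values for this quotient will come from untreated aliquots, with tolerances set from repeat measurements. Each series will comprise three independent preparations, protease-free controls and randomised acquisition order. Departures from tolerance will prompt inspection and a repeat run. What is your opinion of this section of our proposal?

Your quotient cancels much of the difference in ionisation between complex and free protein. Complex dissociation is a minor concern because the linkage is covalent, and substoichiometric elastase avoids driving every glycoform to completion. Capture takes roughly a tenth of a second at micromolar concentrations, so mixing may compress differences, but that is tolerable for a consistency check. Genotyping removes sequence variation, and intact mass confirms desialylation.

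Genotyping also bears on the main assumption, which is that a quotient measured on untreated protein still applies after neuraminidase. Digestion can change function as well as simplify a spectrum. Although the fucose stays attached, any effect it exerts through the sialylated ends of the glycan would disappear. Your test quotients would then sit consistently away from the reference, and repeat runs would reproduce the departure. So does fucose have such an effect in your material?

General principles cannot say, because the answer differs between nearly identical variants and has emerged only from a small amount of experimental data on them. Sialylated M1V forms relatively more elastase complex when monofucosylated, and loses that preference on desialylation. M3, just 14 Da lighter, shows no detectable preference in the first place. The deciding fact is therefore that your plasma comes from genotyped M3 homozygotes. That excludes M1V, so monofucosylated and non-fucosylated partners should behave alike, giving a quotient of about one before and after treatment.

I think the section is sound, and I would proceed as planned with untreated aliquots as the reference. As a free check, confirm in your first three preparations that the treated and untreated quotients agree within your repeat-measurement tolerance.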